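Two microlitres: that is reportedly all the Qiagen EZ1 eluate that a rapid Nanopore library preparation tolerates. Add more to reach the recommended DNA mass and the library can get worse, possibly from sodium azide in the buffer. The advice is to cap the volume and accept less DNA.

I also read about digesting citrated plasma with the protease Alcalase. Small solutes in the plasma hold back cleavage, increasingly at high loading, and dialysis relieves this. In both cases, pushing in more material also pushes in whatever obstructs the reaction.

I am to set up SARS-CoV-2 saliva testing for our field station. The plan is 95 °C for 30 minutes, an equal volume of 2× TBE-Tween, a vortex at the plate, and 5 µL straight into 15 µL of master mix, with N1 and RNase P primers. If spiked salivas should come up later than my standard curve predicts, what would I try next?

My instinct would be to add more sample. But I would be feeding an enzyme more of an unpurified mixture, and if that mixture inhibits it, I gain interference along with template. The RNA is my counterpart to the DNA or plasma protein, and salivary particles are probably the obstruction. I could end up with more false negatives, and blame the primers.

Using less saliva might help, though not reliably, and particles, unlike those dissolved interferents, can simply be left to sink. What I should change is the last-moment vortex, which can itself raise Ct values.

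I'll mix once after buffering, leave the tubes upright for at least five minutes, and take the same 5 µL from the top. Other labs' experience is uneven, so I'll compare both handlings on a few dozen unpooled salivas, spiked before heating at about a million copies per mL. Some may still lose N1 while RNase P looks normal. Those will go to extraction.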